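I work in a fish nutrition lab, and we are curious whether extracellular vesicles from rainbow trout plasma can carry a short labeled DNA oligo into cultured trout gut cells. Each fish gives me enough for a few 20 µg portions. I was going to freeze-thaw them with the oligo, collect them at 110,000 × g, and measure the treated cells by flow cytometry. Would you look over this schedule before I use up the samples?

Drop the spin that follows loading. Re-pelleting such a small portion can cost nearly all its vesicle-associated fluorescence, and you could wrongly conclude that trout vesicles carry nothing.

Mix each portion with 1 nmol of oligo in 20 µL of cell-compatible medium. Freeze in liquid nitrogen, keep at −80 °C for 10 minutes, thaw at 25 °C, and shake for 10 minutes at 700 rpm, completing three cycles. Pipette all of it onto about 100,000 cells in a final 250 µL containing vesicle-depleted serum.

Comparison wells should receive identical buffer and oligo without vesicles, also at 4 µM. Set up untreated and lipofected cells as well. After 4 hours at their normal temperature, wash and analyze the cells. The vesicle contribution is the fluorescence above the oligo-only wells, and you should also give the percentage of positive cells.

These conditions may need adjusting for trout. If naked oligo enters readily, pool material and purify it, verifying recovery by comparing fluorescence on aldehyde/sulfate latex capture beads before and after cleanup.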